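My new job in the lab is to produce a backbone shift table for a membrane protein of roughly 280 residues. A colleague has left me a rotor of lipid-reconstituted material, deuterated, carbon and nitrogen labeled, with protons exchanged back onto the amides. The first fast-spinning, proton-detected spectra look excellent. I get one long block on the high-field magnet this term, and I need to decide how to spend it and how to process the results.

I should reserve time for a 4D CO/CA pair or a 3D nitrogen-linking pair on top of the six standard spectra. This matters most, because the six alone may get automation through only a quarter of the sequence, whereas either pair could bring it to around half. The standard spectra rely on amide peaks to tell me which carbons belong together. With this many residues, shared amide positions and similar carbon shifts probably leave too many possible connections.

First I will collect (H)CANH and try the longer experiments briefly to estimate their signal and running time. The rest of my basic set is (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH.

With adequate signal, I will take the 4D route, perhaps sampling nonuniformly. (H)COCANH gives each amide its own CO and CA in one peak, and (H)(CO)CACONH gives those of its predecessor. Failing that, I will use (H)N(CA)(CO)NH for N(i−1) and (H)N(CO)(CA)NH for N(i+1). Whichever route I take, I need both halves.

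Next I will enter the experiments in the FLYA library, with tolerances of 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen. I will use ten runs, a population of 50 and 15,000 iterations. A shift passes if at least eight runs agree. A residue counts only if it has at least two assigned backbone atoms and adjoins another such residue.

The yields I am hoping for are thinly supported, and I cannot say which pair gives more per hour. Rerunning on subsets of my peak lists will show where my own coverage flattens. At that point, manual extension is a better next step than more spectra. I will also trace every automated stretch through the data, ideally the 4D spectra, since runs can agree and still be wrong. Gaps caused by motion or incomplete back-exchange will remain.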